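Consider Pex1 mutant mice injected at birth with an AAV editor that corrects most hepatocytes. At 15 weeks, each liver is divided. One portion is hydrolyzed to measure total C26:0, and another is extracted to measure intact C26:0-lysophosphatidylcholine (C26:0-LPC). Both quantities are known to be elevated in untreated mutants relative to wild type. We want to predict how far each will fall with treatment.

Hydrolysis yields T = L + R, where L is C26:0-LPC and R is all other C26:0. Because L is tiny, restored oxidation can normalize T through R alone.

At steady state, L = S/k, where S is supply from local phospholipids and possibly uncorrected tissues, and k is the removal rate constant. Lowering R need not change either, so L requires its own prediction.

Defining rescue as (untreated − treated) / (untreated − wild type), expect nearly one for T and roughly zero for L. That zero is empirical, unexplained and limited to one model's first months, so verify it in the paired portions.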